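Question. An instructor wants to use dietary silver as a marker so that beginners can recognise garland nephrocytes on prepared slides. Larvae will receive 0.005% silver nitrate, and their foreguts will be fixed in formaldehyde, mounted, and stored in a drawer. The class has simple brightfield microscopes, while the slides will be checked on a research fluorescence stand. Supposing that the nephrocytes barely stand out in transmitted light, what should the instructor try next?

Model answer. The exercise assumes that a marker becomes conspicuous simply by accumulating. Yet a substance whose colour is changed by light can be abundant and still inconspicuous if it has been kept in the dark.

Slides taken from a drawer may contain silver inclusions that are only yellowish. The instructor could mistake this for poor uptake and discard well-labelled material, or repeat the feeding with more silver than is needed.

The next step is to develop the existing slides with UV. On the research stand, focus on a cluster in brightfield at 40x, then illuminate it with a warmed-up mercury lamp through the DAPI filter for about 10 seconds. This turns the inclusions brown, probably by forming metallic silver. Check on a spare slide whether 20 or 40 seconds darkens them further, and confirm that equally exposed cells from silver-free larvae show no brown granules. Then give every cluster the same chosen dose before taking reference photographs. The change is permanent, so this can all be done ahead of the class.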